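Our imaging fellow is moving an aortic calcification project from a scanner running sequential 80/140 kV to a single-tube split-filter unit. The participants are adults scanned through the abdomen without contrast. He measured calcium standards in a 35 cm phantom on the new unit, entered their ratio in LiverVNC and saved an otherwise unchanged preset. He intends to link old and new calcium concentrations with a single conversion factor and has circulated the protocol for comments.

The phantom is the right size, but the preset undoes that care. Its iodine beam-hardening correction takes his number for a head-sized iodine ratio and adds a body-size shift that the measurement already contains.

The consequences need not be alike on the two machines. Bigger bodies can give higher ratios in sequential scanning, where the excess shift leaves calcium visible and understates it by something like one part in five. They can give lower ratios with a split filter, where the effective ratio may reach or pass one. Calcium can then turn fully black or fully white, and no conversion factor recovers a clipped value.

He should image a concentration series at 20 cm and 35 cm on each machine and fit low-energy against high-energy HU. Those slopes will establish his own trends, which is necessary because the pattern has been characterized on only one scanner. He should then reprocess both datasets with the correction disabled, size-matched slopes, background-matched basis materials and fresh concentration calibrations. The datasets are ready for comparison once the subtracted standards stay level with a calcium-free insert across concentrations.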